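The organoid assay is meant to find compounds that help a prostaglandin induce repair cells in cultured mouse gut. An enhancer can vanish from view once cultures settle, probably because it needs a briefly active regulator. The prostaglandin control works regardless.

I also read about sorting *Trichoderma* fungi for enzyme secretion. Improved variants can look ordinary as germlings, probably because their advantage counts only after days of induction, under heavy output. In both cases, sampling the wrong state hides the effect.

Now for my own job.

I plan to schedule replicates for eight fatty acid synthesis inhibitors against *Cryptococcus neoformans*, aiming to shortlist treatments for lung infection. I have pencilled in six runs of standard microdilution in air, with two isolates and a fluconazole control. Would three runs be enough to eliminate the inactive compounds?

Every repeat would sample the same state, and repetition cannot uncover an effect whose enabling cue is absent. My air-grown yeast are the settled organoids, and fluconazole could reassure me as falsely as the prostaglandin. I might consistently eliminate good compounds.

My missing cue is a gas, so changing the timing is no answer. Blocking unsaturated fatty acid synthesis can look ineffective against this species in air yet inhibit it at host-like 5% CO2.

I'll do three paired runs, in air and 5% CO2, sharing each inoculum and incubating at 35°C for 72 hours. I'll eliminate compounds that fail in both, provided that their drug-free controls grow well.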